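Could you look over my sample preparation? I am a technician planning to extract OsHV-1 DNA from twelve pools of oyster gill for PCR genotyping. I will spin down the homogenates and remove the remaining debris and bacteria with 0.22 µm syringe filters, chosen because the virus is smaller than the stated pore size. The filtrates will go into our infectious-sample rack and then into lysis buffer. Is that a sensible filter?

Yes, pore size is a sound basis for this choice. It becomes unreliable when someone uses it to declare a filtrate free of virus. For example, 750 kDa hollow fibres hold back about 95% of OsHV-1 genomes, yet the liquid coming through kills susceptible oysters on injection. Anyone needing that liquid to be harmless has to check it by qPCR and in animals.

You want the virus in the filtrate, and you already handle it as infectious. None of your conclusions depends on removing it, so a second membrane or an injection assay would add nothing.

Keep the homogenates cold and centrifuge them well enough that the filters do not clog. Pass each supernatant through its own low-binding filter, using gentle pressure, and replace any filter that blocks. Carry a buffer blank through filtration and extraction to catch contamination between pools, and put used filters and syringes in the infectious waste.

Go ahead with the 0.22 µm filters and extract all twelve filtrates as planned.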